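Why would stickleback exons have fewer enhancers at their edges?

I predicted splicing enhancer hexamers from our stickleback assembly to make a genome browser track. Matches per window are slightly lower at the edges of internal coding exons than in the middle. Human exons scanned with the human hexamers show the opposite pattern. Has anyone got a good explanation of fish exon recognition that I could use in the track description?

First find out whether the dip belongs to your hexamers. Being predicted from the right genome does not make them reliable. Zebrafish has mammal-like exon edges, yet its RESCUE-ESE set is mostly C-rich and favours amino acids avoided there.

Tabulate A and C content separately for motifs you share with human and for the rest. High C and low A relative to coding sequence is a warning, since verified enhancers often show the reverse.

Then let the exons judge the list. Trim them to complete codons, cut them in half, and fit each amino acid's frequency against distance across codons 2 to 34 from either edge. Split leucine, serine and arginine by codon block. Count each group's codons in every hexamer frame, and convert to z-scores against random sets drawn at genomic codon frequencies. The Spearman correlation of scores with slopes should be negative.

If it is positive, composition is odd, and your slopes match human slopes, rescan both species with the shared set and the human set, after testing those likewise. Neither is established in fish, so compare the outcomes. Put your suspect motifs on a separate track, as some may be real.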